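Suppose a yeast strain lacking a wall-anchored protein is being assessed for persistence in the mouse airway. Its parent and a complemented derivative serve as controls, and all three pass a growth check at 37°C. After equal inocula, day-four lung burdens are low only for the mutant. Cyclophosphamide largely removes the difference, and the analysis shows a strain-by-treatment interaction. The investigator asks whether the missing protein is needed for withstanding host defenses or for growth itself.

Begin with how a burden accumulates. Let g(T) be intrinsic net growth at temperature T, and let c be immune clearance, both in log10 units per hour. Approximately, final log10 burden equals log10 inoculum plus the hourly sum of g(T) − c.

Define the deficit D as mean log10 parent burden minus mean log10 mutant burden. Equal inocula cancel, leaving D = G + C, where G sums the parent's growth advantage and C sums the extra clearance of the mutant. The interaction estimates:

D_vehicle − D_drug = (G_vehicle − G_drug) + (C_vehicle − C_drug).

Attributing this to immunity assumes that G is unchanged. However, mice cycle between roughly 36.5 and 37.8°C, growth can collapse between 37 and 38°C, and cyclophosphamide can lower core temperature by about 1°C. The drug may therefore eliminate the very hours in which G accumulates. One equation has two unknowns, which dictates the procedure.

1. Find how growth depends on T. Assay all three strains at their customary temperature and at 36, 37, 38 and 39°C, using both liquid curves and dilution spots because the defect can vary with format.
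2. Since that dependence may be steep, verify medium-filled inner and outer wells with a calibrated probe, targeting ±0.2°C.
3. Cancel shared slowing by calculating R(T) = mutant rate/parent rate over at least three independent runs. Resolve any drop at 0.5°C intervals and require correction by complementation.
4. Obtain T itself from both treatment groups, in both light phases and dark phases, before and during the experiment. If R is lower at vehicle temperatures, G probably differs. Constant relative growth and viability make that unlikely.
5. Equalize T and recalculate D. Either warm treated mice to control values or use a verified, temperature-neutral immune depletion. Rescue abolished by warming implicates G. Rescue at equal temperatures implicates C or another treatment effect.

Both terms may contribute, and direct evidence for thermal rescue is lacking, so measure the threshold and the cooling in your own system.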